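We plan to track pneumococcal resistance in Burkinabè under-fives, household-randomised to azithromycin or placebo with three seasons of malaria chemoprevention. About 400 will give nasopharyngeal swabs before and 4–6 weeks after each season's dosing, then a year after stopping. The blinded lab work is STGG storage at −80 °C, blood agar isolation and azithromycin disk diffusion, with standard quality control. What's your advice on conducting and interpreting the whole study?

My first question is whether disk diffusion could misclassify enough isolates to matter. The main mechanisms, erm(B) and mef, usually shrink zones clearly, so errors should be few beside the likely treatment effect. Carbon dioxide lowers azithromycin activity, but matching incubation conditions to the breakpoints and running a control strain handles that.

Next I wonder whether the arms yield comparable isolates. Azithromycin clears susceptible strains, so the resistant share can rise without more children carrying resistance. That could matter at 4–6 weeks, but reporting both denominators resolves it.

Placebo children can also acquire resistant strains from treated neighbours. Household allocation limits this without preventing it, so I expect some narrowing of the contrast, particularly later, though probably not enough to hide the post-dosing rise.

I would go ahead as designed, keeping ages and survey months comparable, accounting for household clustering and confirming borderline isolates by MIC. I'd report carriage, resistance among isolates and resistant carriage among all children, by arm and survey. I expect more resistance after azithromycin, with some decline after stopping. The arm difference measures the effect of treating a household and may understate mass treatment, so I'd judge final recovery against baseline as well as placebo.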